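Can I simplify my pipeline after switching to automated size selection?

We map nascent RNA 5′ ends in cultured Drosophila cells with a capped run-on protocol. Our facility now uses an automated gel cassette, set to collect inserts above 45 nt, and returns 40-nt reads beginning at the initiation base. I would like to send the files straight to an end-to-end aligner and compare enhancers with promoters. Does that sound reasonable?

Keep an adapter search and a 3′ trimming step ahead of the aligner. The cassette still separates by electrophoresis, so its setting cannot guarantee insert length. Gel-selected libraries can have adapter in something like half their reads, although only your files can reveal the fraction for this instrument. Those reads mostly fail end-to-end alignment despite having valid initiation bases.

Make a histogram of adapter start positions, trim with the 5′ ends fixed, and map trimmed and untouched reads together. Retry failures as exact prefixes, one base shorter each time, accepting the longest match. Random hits number about 2G/4^k for genome size G and prefix length k. With roughly 140 Mb of assembly, a 14-mer has about one, so start with an 18-nt floor and tune it on shuffled reads.

Then compare enhancers and promoters within each insert length, treating reads as short only where you see adapter. Either group might contribute disproportionately to the short class, which a combined total would conceal. Check that the recovered reads peak at known initiation sites.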